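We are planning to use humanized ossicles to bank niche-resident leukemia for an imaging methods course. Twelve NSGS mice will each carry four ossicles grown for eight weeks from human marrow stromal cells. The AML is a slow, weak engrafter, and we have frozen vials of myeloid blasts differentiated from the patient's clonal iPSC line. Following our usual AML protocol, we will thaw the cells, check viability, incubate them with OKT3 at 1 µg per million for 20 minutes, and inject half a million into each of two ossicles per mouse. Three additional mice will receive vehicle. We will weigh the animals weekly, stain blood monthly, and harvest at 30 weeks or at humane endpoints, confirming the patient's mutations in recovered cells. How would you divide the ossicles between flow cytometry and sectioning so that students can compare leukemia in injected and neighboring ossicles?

Each mouse gives you two injected and two uninjected ossicles, so students can make the comparison within an animal by both methods. Cutting every ossicle in half would offer closer matching, but these small, bony structures crush easily, and patchy leukemia could make the halves unrepresentative. Whole ossicles should give better sections and more cells to bank.

One step in your usual protocol does not carry over to this material. OKT3 is added to patient samples because their T cells can expand in the mouse and cause graft-versus-host disease. Myeloid blasts differentiated from a clonal iPSC line should contain no mature T cells, and the stromal cultures are an unlikely source. The antibody would probably do little harm, but it uses reagent and keeps freshly thawed cells waiting for no expected benefit.

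Weak engraftment is the main uncertainty, although direct injection into a human niche, the NSGS cytokines and a 30-week window already address it. The iPSC-derived cells could also grow faster than the original sample, which weekly weights and humane endpoints allow for. Negative blood stains will not exclude disease confined to the ossicles, but your harvest does not depend on a positive result. Neighboring ossicles may contain few blasts or none, so they should be presented as sites of possible spread, with the vehicle mice supplying the true negatives. Human stroma could be mistaken for graft with a general human marker, but ordinary human CD45 and CD33 staining separates the two.

I would omit the OKT3 and otherwise proceed. From each mouse, fix one injected and one neighboring ossicle for sectioning, and dissociate the other two separately for flow cytometry, mutation confirmation and freezing, alternating the positions between animals. Split the vehicle ossicles the same way. If all twelve mice reach harvest, students will have twelve matched pairs for each method.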